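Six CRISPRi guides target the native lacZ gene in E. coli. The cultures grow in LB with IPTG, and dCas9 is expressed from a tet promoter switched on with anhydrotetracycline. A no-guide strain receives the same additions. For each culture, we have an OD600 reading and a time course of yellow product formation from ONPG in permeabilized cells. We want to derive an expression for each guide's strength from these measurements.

Color accumulates in proportion to enzyme, so activity is U = 1000 × linear absorbance slope per minute / (mL of cells × OD600).

Write U = Esg + b, where E is full expression, s and g are the fractions left by added sugar and guide, and b is background. Inducing pBAD with 0.2% arabinose can shrink s for catabolite-sensitive genes until background hides guide differences, which favors relying on uninduced leak.

Here the inducer is anhydrotetracycline, so s = 1. Induce normally and calculate fold knockdown as 1/g = (control U − b) / (guide U − b), measuring b with a lacZ deletion.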